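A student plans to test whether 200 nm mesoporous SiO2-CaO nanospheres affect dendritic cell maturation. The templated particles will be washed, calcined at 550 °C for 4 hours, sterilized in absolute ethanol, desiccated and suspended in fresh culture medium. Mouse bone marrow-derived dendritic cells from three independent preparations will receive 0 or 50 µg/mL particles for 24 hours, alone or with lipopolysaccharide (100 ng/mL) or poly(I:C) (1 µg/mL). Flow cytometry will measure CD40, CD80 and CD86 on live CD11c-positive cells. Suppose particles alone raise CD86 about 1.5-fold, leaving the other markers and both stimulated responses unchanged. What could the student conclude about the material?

The calcination step matters here, because an apparent adjuvant effect of particles always raises the question of endotoxin. Roughly 30 minutes of dry heat at 250 °C is enough to depyrogenate glassware, so four hours at 550 °C will destroy endotoxin and other microbial products along with the template. Contamination would have to enter afterwards, and ethanol treatment and drying offer little opportunity with ordinary clean handling. Anything in the fresh medium also reaches the controls. Microbial contamination is therefore an unlikely explanation.

Provided the rise is consistent across the three preparations, the student can conclude that the nanospheres, at 50 µg/mL for 24 hours, modestly increase CD86 on these dendritic cells. With CD40 and CD80 unchanged, this is a small, selective shift in phenotype that falls short of full maturation. The particles also neither enhance nor suppress the upregulation of these markers by lipopolysaccharide or poly(I:C) at the doses tested. By these measures, the material is only weakly stimulatory and leaves the cells able to mature normally.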